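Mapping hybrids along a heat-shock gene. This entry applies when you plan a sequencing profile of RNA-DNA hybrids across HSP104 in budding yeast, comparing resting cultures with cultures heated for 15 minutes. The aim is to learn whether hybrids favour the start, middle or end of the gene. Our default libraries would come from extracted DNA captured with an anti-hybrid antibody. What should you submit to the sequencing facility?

1. Prepare the material by R-ChIP, the crosslinked immunoprecipitation of tagged RNase H1. It shows induced enrichment here, most likely from hybrids. Antibody capture of extracted DNA shows none even when its positive locus works, and sequencing reads only what was captured.
2. Include empty vector and a tagged hybrid-binding-deficient enzyme. The profile records enzyme occupancy, some of which could come from contact with heavily transcribed chromatin alone. Only the mutant tests for that.
3. Release the tet-off constructs from doxycycline for 16 hours beforehand, to allow expression.
4. Divide each culture between 25 °C and 15 minutes at 37 °C, so that each strain has its own baseline.
5. Fix for 10 minutes in 1% formaldehyde at culture temperature, to preserve binding under that condition. Quench, lyse and sonicate.
6. Reserve 2% as input for normalisation. Capture the tag, wash, elute, reverse the crosslinks and purify.
7. Submit inputs and precipitates from all six conditions. Mark a region as supporting induced hybrids only where its gain on heating is larger than the gains in both controls.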